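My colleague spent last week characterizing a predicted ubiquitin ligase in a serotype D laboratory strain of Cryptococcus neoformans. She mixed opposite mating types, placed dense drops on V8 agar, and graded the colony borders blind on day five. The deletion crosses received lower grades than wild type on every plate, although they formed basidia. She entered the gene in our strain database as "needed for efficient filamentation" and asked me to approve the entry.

Her plates show that the mutant is not blocked in filamentation, but I cannot approve the direction. Blind grading does not overcome the choice of time and place. When a repressor is removed, filaments may emerge after only 8 hours or so, even though the border eventually looks poorer than wild type.

I would ask her to repeat the crosses on slides filmed with V8 agar. She should use equal partners and matched totals, dilute enough to isolate interior cells without losing wild-type filamentation, and spread by tilting. The slides need moisture, 26°C and shared lighting.

The essential observation comes at 8–9 hours, when wild type has barely begun, with follow-ups at 18 and 44. She should tally filaments per microcolony away from the borders, since even slide edges can lose an early lead. A quicker onset and richer interior would change the entry to "represses filamentation". A slower onset and poorer interior would support her wording.

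Because reports from other laboratories are inconsistent, her gene may behave differently. She should check with accompanying spots, an overexpression cross and an early pheromone time course.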